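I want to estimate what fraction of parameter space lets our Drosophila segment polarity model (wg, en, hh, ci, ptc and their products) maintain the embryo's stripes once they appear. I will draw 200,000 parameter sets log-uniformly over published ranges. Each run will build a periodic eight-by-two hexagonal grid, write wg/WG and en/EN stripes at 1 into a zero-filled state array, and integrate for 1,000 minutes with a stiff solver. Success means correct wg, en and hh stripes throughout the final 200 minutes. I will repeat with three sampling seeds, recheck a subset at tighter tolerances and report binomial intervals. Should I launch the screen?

Sampling error is the least of my worries. With 200,000 draws, even a success rate of one in a thousand gives about 200 hits, and the tighter tolerances should expose solver artefacts. The grid holds two four-cell repeats, which is enough for maintenance of a periodic pattern. Slow decay could pass as stability, but 1,000 minutes comfortably exceeds the period over which the embryo needs this circuit.

The zero-filled array bothers me more. Setting a few variables and leaving the rest empty is harmless when a system forgets its starting point, but this network is multistable, and remembering is its job. By the time the embryo has wg and en stripes, it also has hh in the en cells and ci and ptc expression outside them. My runs would begin with none of these, nor their proteins.

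That absence could decide the outcome. Without CI activator, wg must survive on autoactivation or slow decay until ci is transcribed and translated. Without the cleaved repressor, WG can switch on en on the wrong side of its stripe, where EN could then shut off ci and lock in the error. Parameter sets that would hold the full pattern might therefore lose a race that I created. I suspect this would lower the fraction, though I can't be sure of the size or even the direction. Every seed would share the bias, and the binomial intervals would not reveal it.

I'll launch after replacing the initial state with the full pattern: hh and HH in the en cells, ci and ptc with their products elsewhere, and CI weighted toward activator beside the hh stripe and repressor away from it. I'll also rerun 20,000 of the same draws from the zero-filled start, so I can report how much the estimate depends on that choice.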